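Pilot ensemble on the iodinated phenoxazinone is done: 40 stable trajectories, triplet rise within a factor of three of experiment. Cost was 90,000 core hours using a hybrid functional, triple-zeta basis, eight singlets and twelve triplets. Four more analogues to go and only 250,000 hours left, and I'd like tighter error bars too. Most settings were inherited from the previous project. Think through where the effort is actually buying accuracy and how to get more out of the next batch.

I'd keep a hybrid functional and probably most of the states, cut the basis, and spend the savings on trajectories. With iodine directly on a planar core, the low ππ* states have little spin-orbit coupling to each other. Their strong partners are iodine lone-pair nπ* states, which may matter even 2 eV above S1.

At 2,250 core hours each, the current setup buys only 28 trajectories per analogue. The worst-case standard error on a population is about 8 percentage points with 40 trajectories and 5 with 100, so my target is 60 each at around 750 hours, or 100 if costs reach 500.

The accuracy comes mainly from the singlet-triplet gaps, state characters and iodine's spin-orbit treatment. Triple-zeta on every atom probably adds little, and agreement within a factor of three doesn't show that it's needed. Polarized double-zeta on the light atoms, leaving iodine alone, is likely the largest saving, plausibly threefold or more. Density fitting with approximate exchange is worth enabling if it isn't already.

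I'd keep states that gain population in the pilot or come within about 0.5 eV of the active state, plus the iodine nπ* and strongly coupled C–I σ* states and a spare of each multiplicity, checking each analogue. Your carbonyl nπ* state may carry much of the crossing, but confirm that in the pilot before cutting further. I'd also look for inherited waste: gradients for distant states, orbitals not reused between steps, and runs continuing past the plateau. Four to eight cores per trajectory usually costs less than wide parallel jobs.

I'd allow 20,000 hours for validation, 200,000 for production and 30,000 in reserve. Validation starts with checking the iodine states against an ADC(2) single point, since B3LYP can put charge-transfer nπ* states over 1 eV too low while fitting the absorption. If yours does, try M06-2X or Tamm-Dancoff BHLYP. Next, compare bases on about 50 pilot geometries, including some near hops, looking for gaps within 0.1 eV and dominant couplings within about 20%. Then 15 to 20 cheap trajectories can confirm cost and stability, though they'll only expose gross changes in kinetics.

Production would start with 50 per analogue at identical settings, plus a top-up of the cheap pilot for comparison. Bootstrapping over trajectories then shows where the remainder would best resolve the ranking. If the cheaper setup fails or saves too little, I'd compare all five through static gaps and couplings and run dynamics on the two most different analogues.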